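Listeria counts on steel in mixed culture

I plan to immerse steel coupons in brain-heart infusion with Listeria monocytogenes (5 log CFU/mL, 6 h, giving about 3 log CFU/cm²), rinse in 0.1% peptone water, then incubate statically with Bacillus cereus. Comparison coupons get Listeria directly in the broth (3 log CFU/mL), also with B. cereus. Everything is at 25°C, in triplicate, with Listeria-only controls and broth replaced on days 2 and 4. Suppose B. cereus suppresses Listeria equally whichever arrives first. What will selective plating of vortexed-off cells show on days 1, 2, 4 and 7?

The precoated coupons start with more Listeria on the steel, which could look like protection from arriving first. For that to matter, the head start would have to persist through growth and resettlement. Total inocula are of a similar order, since a few square centimetres at 3 log CFU/cm² hold about as many cells as a few millilitres at 3 log CFU/mL. Listeria also doubles roughly hourly in this broth at 25°C, and attached cells shed offspring while suspended cells attach. Both arrangements should therefore develop similar populations in broth and on steel within about a day, and the broth changes renew growth equally in each.

Expect similar Listeria counts in the two mixed cultures, both below their Listeria-only controls by about the same margin. The controls should reach very roughly 6 to 7 log CFU/cm² within one or two days and then level off. Precoated coupons may have a small edge on day 1, but days 2, 4 and 7 should show no consistent effect of arrival order.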